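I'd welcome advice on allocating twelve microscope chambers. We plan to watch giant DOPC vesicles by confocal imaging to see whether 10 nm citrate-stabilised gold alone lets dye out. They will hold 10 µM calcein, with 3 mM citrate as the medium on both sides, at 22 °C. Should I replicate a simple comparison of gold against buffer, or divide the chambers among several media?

Using one medium throughout can mislead when it contains something concentrated enough to join in the process. That happens in conventional calcein assays, where 100 mM NaCl balances the heavy dye load. Gold causes leakage there but negligible release in sucrose, and the salt-only blank gives no hint that both are needed.

That problem requires the added salt, however. Your dye is micromolar and needs no balancing solute, and the vesicles sit in dilute buffer alone. There is no concentrated ingredient to replace.

Replicate the simple comparison. Give six chambers gold and six an equal volume of buffer, spread across independent vesicle preparations, and compare interior fluorescence over time under identical illumination.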